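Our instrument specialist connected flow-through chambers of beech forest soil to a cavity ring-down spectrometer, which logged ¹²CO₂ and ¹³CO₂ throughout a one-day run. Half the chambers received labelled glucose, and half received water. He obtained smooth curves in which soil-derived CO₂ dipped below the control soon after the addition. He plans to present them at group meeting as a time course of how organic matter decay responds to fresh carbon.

Isotopic CO₂ records show which carbon is being respired, and that can differ from what is being decomposed. A community living on glucose may exhale less soil carbon even as it degrades more organic matter for nitrogen. Frequent readings cannot reveal this.

He should pair the chambers with ¹⁵N pool dilution. Each replicate needs three extractable portions with the same amendment, moisture and airflow, evenly labelled with 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. He should harvest these into 1 M KCl at 0, 4 and 24 hours, recover the ammonium on acid traps using MgO, and analyse pool size per soil mass (M) and ¹⁵N atom% excess (E).

Gross mineralisation across time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), reducing to (M/t) × ln(E₀/Eₜ) for an unchanged pool. Comparing early and late intervals checks the assumed constant rate.

His slides should show both fluxes minus their controls. If nitrogen release climbs during the dip, he has decoupling and cannot claim slower decay. If both drop, that claim is stronger. Too few soils have been examined to predict which he will find.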